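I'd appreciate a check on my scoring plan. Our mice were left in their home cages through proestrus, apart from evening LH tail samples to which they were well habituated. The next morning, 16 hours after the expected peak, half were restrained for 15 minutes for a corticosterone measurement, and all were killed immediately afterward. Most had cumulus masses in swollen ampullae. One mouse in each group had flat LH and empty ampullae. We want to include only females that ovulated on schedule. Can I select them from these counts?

Yes, you can. An empty ampulla misleads when stress or another treatment on proestrus may have advanced ovulation, giving the oocytes time to move further down the oviduct. Your restraint came in the last 15 minutes before collection, hours after ovulation was due, so it could not have brought ovulation forward.

Use the ampullary counts as usual. Include the females with cumulus-enclosed oocytes, record the other two as having no normally timed ovulation detected, and report one exclusion per group. Then go ahead with your corticosterone comparison.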